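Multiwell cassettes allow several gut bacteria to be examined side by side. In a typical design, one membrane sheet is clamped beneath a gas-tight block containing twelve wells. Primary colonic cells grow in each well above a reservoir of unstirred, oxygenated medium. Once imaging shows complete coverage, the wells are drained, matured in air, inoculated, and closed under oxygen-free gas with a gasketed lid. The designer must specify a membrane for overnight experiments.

The customary specification is Matrigel-coated 0.4 µm polyester, but its success in air is misleading. With an anaerobic headspace and bacteria, much of the epithelium can die or detach. Bare 8 µm polyester coated with Matrigel also fails, because cells never reach confluence.

Specify 8 µm polyester bearing an anchored collagen film about 5 µm thick. Treat the sheet with plasma for 5 minutes and 5% aqueous aminopropyltriethoxysilane for an hour. Wash, apply 1% glutaraldehyde for 30 minutes, and air-dry. At each well position, gel 200 µL of neutralized 1 mg/mL collagen I in a 12 mm mold for 30 minutes at 37 °C. Unmold, dry at 40 °C for at least 5 hours, and rinse. After mounting, disinfect with 70% ethanol, dry, rinse with PBS, and coat with 1% Matrigel.

Experience with this support is limited and extends only to one or two days of coculture. Qualify the cassette by running both supports through sealing and inoculation, then imaging every well in full.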